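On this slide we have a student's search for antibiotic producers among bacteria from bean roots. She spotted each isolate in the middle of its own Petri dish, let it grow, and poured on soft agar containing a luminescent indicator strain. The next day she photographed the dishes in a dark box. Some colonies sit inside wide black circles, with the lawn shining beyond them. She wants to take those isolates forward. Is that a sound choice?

It is. Think about when a shining margin would cause trouble. In a microplate, a reader reduces the whole well to one number. If an antibiotic moves poorly through an agar overlay, survivors around the edge can supply enough light to conceal the dead centre. There, you would add the indicator in broth, wait 24 to 48 hours, and demand background-level light to limit false hits from competition.

But she used a camera. Her picture records the centre and the margin separately, so distant survivors are never added to the dark area. The bright lawn is exactly what lets her see a zone.

She should proceed as in any overlay assay. She measures from the colony edge to the zone edge, compares with known producing and nonproducing strains, and repeats the positives from fresh cultures. Then she tests extracts to confirm that a secreted compound is responsible. As always, zone width reflects diffusion as well as activity, so she has a shortlist rather than a potency ranking.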